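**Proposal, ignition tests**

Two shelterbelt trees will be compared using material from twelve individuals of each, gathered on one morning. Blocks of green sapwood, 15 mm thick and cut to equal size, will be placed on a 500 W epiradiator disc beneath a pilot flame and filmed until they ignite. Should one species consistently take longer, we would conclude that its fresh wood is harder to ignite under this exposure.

**Review**

Timing a response to intense heat raises the question of whether there will be any interval to time. If specimens react as fast as they can be positioned, their differences disappear. Fine grass leaves can do this on such a disc, igniting instantly, and need lifting onto mesh 1 cm above it, at 370–400 °C, to give delays of about 1–4 s.

That failure requires fuel that heats almost at once. These blocks are 15 mm thick and full of water. Heat will be conducted into the wood and spent on evaporation, so ignition will take far longer than placement.

The proposed conclusion would be sound. Put the blocks directly on the disc as planned, count from contact to first flame, and compare the species with trees as replicates.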